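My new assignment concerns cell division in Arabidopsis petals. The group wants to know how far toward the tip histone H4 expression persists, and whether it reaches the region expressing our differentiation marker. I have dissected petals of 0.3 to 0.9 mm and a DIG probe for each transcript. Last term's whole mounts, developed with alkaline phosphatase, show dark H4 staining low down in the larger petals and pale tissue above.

The answer hangs on the last few positive cells, and those are just what a colour reaction can lose. If stragglers sit in the pale tissue, I'll end the H4 zone too early and undercount its overlap with the marker. So my main decision is to use tyramide amplification and a confocal, even for petals carrying just one probe.

Once the stringency washes are finished, I'll treat with hydrogen peroxide to silence native peroxidase, then block. Mouse anti-DIG goes on first and peroxidase-conjugated goat anti-mouse second, each followed by washing. I'll develop in Alexa Fluor 488 tyramide, tuning the kit's suggested dilutions and time until sense petals show nothing.

If the group asks about shared cells, I'll need DIG and FITC probes hybridized together, with DIG on the harder target. That means killing the first peroxidase before adding rabbit anti-FITC, goat anti-rabbit peroxidase and Alexa Fluor 594 tyramide. Leaving the anti-rabbit out of one tube tests the inactivation. A negative won't convince me until I've exchanged the labels.

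The petals then spend two days in 1% Calcofluor White made up in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v). I'll mount them in ClearSee and image from end to end, one channel at a time. A cell counts if its walls enclose a cluster of grains, and orthogonal slices will tell me whether it is epidermal.

For each cell I'll calculate distance from the base over petal length and plot that against petal length, repeating without any nondividing stalk. Double positives could be rare, so I want twelve petals or more.

I'm borrowing this concern from thin evidence on SPCH in leaves, and H4 may behave differently. Splitting one batch between the two detections will show whether the pale region was hiding anything.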